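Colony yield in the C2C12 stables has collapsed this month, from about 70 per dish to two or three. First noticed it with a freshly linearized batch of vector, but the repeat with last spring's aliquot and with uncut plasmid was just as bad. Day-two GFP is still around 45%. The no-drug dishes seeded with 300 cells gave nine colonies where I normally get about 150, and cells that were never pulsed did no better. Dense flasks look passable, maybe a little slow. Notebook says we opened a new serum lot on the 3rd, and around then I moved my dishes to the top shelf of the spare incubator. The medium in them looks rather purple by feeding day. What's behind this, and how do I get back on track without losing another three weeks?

My best bet is low CO2 in the spare incubator. Purple medium is alkaline, which kills sparse cells while dense cultures make enough acid to cope. Your plating efficiency fell from 50% to 3% even without a pulse or drug, which explains nearly all the loss, so leave the DNA and electroporation alone.

The new serum is the next suspect, since a lot can support dense growth yet fail at cloning. Evaporation or the wrong temperature on that shelf comes third.

1. Move your dishes back to the original incubator today, with fresh, equilibrated medium. Use the old serum if any remains, or borrow a proven lot.

2. Measure the spare's CO2 independently of its display, and check the gas supply, door seal, water pan and shelf temperature. Leave a weighed dish of cell-free medium in each incubator overnight. Purple only in the spare points to CO2, and greater weight loss to drying. If both turn purple, check the medium, since DMEM with 3.7 g/L bicarbonate runs alkaline at 5% CO2 and suits 8 to 10%.

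3. Seed 300 cells per dish in triplicate, comparing proven and new serum in both incubators. You should see by day three or four whether poor growth follows the incubator, the serum or both. Stain and count at about day seven.

4. Thaw an early vial now under the proven conditions, keeping it below about 60 to 70% confluence. This is your fallback, with fresh medium, if every test group fails.

5. Repeat the electroporation this week, once the cells are growing well, using the original incubator and proven serum. Start selection after 24 to 48 hours and include the 300-cell no-drug dishes as an early warning.

If the serum is responsible, test replacement lots by cloning efficiency and reserve the best. Meanwhile, 30 to 50% filtered conditioned medium from healthy, subconfluent cultures can help sparse cells through.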